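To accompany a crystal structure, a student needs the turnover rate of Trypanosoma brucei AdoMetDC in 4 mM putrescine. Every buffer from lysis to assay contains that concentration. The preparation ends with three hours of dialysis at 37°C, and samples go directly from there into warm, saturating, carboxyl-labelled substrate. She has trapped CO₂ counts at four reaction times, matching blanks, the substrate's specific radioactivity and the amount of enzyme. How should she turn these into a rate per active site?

The ordinary constant-rate calculation applies. It would mislead if the enzyme first met putrescine at the start of the reaction, because activation appears to be slow and early product would come from partly stimulated protein. This sample has been in putrescine throughout purification, including three hours at assay temperature, and the concentration never changes. It needs no further incubation.

Let E be the moles of active sites in a vial. At saturating substrate, they release CO₂ at the steady rate kcat × E, so the amount formed by time t is kcat × E × t.

Let A be the specific radioactivity in disintegrations per minute per mole, and let η be the combined trapping and counting efficiency. With a blank of B, the observed counts per minute are C(t) = B + η × A × kcat × E × t.

She should subtract the matching blanks, plot counts against time, and fit the slope m over the linear range, where little substrate has been consumed. Then kcat = m/(ηAE), reported at 37°C in 4 mM putrescine.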